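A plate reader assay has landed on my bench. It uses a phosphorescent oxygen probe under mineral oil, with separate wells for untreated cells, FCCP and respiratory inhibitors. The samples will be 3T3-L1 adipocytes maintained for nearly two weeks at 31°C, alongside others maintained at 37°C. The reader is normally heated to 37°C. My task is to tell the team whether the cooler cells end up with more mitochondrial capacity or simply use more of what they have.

The signal arises because oxygen quenches the probe, so its lifetime lengthens as cells consume oxygen under the oil. How fast that happens depends on the machinery built during culture and on the temperature during the read. Cool-adapted adipocytes respire at about two and a half times the control basal rate at either temperature. With FCCP, however, they can outpace controls at 31°C and merely tie at 37°C. Our usual setting could thus give me the answer "same capacity, less reserve" even if capacity grew.

Above all, then, I need two reads, one at 31°C and one at 37°C, each containing both cultures. Removable well strips will let me grow the groups apart and assemble them in one frame.

I'll equilibrate for roughly 90 minutes without CO2 at the reading temperature, and calibrate the probe there too, since its response is temperature sensitive. Each of the four conditions needs untreated wells, rotenone/antimycin wells, and an FCCP series built around 1 µM. Afterward I'll express the oxygen consumption rates per unit DNA to allow for unequal cell numbers.

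Subtracting each condition's own inhibited rate from its untreated and best FCCP rates gives basal and maximal respiration. That background may be higher in adapted cells read cool. The distance from basal to maximal is the reserve.

Next I'll contrast the cultures within each read and test, parameter by parameter, whether culture and reading temperatures interact. Warmed cells whose basal rate nearly reaches their maximum are a warning sign. A real gain should also find support in the mitochondrial-to-nuclear DNA ratio, complex subunit blots, and ADP-driven respiration of isolated mitochondria.

With just one laboratory's mouse cultures behind this, I can't assume how much is hidden in ours. If I get only a warm read with tied maxima, I'll report that and the basal change, flag possible masking, and leave the team's question undecided.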